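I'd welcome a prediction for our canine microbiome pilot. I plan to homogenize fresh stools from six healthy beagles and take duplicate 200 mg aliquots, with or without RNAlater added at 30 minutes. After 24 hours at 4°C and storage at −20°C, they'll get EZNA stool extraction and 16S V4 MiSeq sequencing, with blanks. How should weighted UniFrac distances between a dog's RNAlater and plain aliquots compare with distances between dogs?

Let's list what separates a dog's two kinds of aliquot. They share a homogenate, a storage schedule and a sequencing method, so most primer and copy-number bias is common to both. What remains is that one sits in concentrated salt while the other stays biologically active in the cold.

Could the plain aliquot drift? Weighted UniFrac mainly responds to shifts of abundant lineages across long branches, so we would need substantial growth or DNA loss among the dominant groups. A day at 4°C followed by freezing allows little growth, and a change in a few rare taxa would barely register.

The error less likely to cancel is extraction. RNAlater can change how readily cells lyse, and its salt can carry over and reduce DNA recovery. A uniform loss of yield would leave proportions intact, but unequal recovery of Firmicutes, Bacteroidetes and Fusobacteria would move them, probably in a similar direction across dogs. We can limit that by pelleting thoroughly, removing the preservative and using the same bead-beating step throughout. With 200 mg of stool, even a severalfold loss should leave ample template relative to the blanks.

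We then have to size that shift against the differences between dogs. Beagles sharing a diet and kennel may be fairly alike, which narrows our yardstick. Even so, individual dogs commonly differ by roughly ten or more percentage points in major bacterial groups. Preservation would have to redistribute a similar share of the community to erase those differences, and a smaller shift is more likely under these mild conditions.

We should expect a dog's RNAlater and plain aliquots to be clearly closer, on average, than samples from different dogs, with clustering mainly by dog. The RNAlater-to-plain distance will probably exceed that between identically treated duplicates, and may overlap the distances between the most similar dogs, so we should keep to one preservation method in the main study.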